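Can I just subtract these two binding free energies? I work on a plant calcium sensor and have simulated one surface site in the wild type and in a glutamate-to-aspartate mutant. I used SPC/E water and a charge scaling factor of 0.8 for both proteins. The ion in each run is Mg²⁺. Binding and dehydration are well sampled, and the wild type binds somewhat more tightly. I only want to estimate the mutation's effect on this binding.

Each free energy comes from the reweighted time an ion spends bound and unbound, which depends on its model charges. Sharing a factor of 0.8 can mislead when magnesium is compared with calcium, because calcium may bind carboxylates too weakly. Both your runs contain Mg²⁺, which that factor describes acceptably, so the imbalance does not arise.

Keep your parameters and calculate ΔΔG° = ΔG°(mutant) − ΔG°(wild type), using matching bound-state definitions and standard-state corrections. A positive value means the mutation weakens binding. Report it with the uncertainty from independent runs.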